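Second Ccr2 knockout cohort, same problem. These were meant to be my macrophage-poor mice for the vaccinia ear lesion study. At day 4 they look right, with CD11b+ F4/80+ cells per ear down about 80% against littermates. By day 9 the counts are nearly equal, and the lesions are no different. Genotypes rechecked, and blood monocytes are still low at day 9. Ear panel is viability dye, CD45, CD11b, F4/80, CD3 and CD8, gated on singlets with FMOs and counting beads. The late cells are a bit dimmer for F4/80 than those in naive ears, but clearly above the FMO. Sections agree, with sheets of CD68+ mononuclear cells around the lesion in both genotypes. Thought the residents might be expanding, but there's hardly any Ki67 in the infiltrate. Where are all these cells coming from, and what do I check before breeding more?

I suspect most of the late cells are Ly6G+ myeloid cells, which your panel can't distinguish from macrophages. In vaccinia-infected ears, CD11b+ Ly6C+ Ly6G+ cells arrive from blood after the monocytes and can predominate by the second week. They are probably not monocyte-derived, so I wouldn't expect them to need CCR2. That would fit the dim F4/80, scarce Ki67 and low blood monocytes. Your sections don't exclude it, since these cells can be F4/80+, CD68+ and mononuclear all at once, and clearing an FMO doesn't establish lineage.

The quickest test is to run three or four day 9 ears per genotype with Ly6G (clone 1A8), Ly6C, Siglec-F, CD64 and MerTK added, using Fc block. Avoid Gr-1, which sees both Ly6G and Ly6C. Then see what fills your old gate, in this order of likelihood:

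- Ly6G+ cells would confirm my guess and should be counted separately. A cytospin of sorted cells will show how much they resemble ordinary neutrophils, but name them by their markers, since nuclear shape won't settle their lineage.
- Siglec-F+ cells with high side scatter are eosinophils, which are also F4/80-dim and need gating out, although they fit your histology less well.
- Cells lacking both markers but expressing CD64 and MerTK are real macrophages. The few circulating monocytes could have accumulated, or residents could have divided before you stained. Short EdU pulses on days 5 to 7, with harvest two hours later, would test the latter.

Today, you can backgate the existing files on side scatter, CD3 and CD8, since activated CD8 T cells can express CD11b. You can also co-stain spare sections for Ly6G and CD68, which may answer the question without more mice.

Hold the breeding until then. If true macrophages are still well down, the knockouts remain useful for testing monocyte recruitment, though they retain residents. If they have recovered, pilot anti-CSF1R or an inducible depletion over days 4 to 9, recounting Ly6G+ cells because systems such as MAFIA can remove them too. Don't yet conclude from the equal lesions that macrophages are dispensable, and titre virus alongside lesion size next time, because the Ly6G+ cells can limit tissue damage in this model.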